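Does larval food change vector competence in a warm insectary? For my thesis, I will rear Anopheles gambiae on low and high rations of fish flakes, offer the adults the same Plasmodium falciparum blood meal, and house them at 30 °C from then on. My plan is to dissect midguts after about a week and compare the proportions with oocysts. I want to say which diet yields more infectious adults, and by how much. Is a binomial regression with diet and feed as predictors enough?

That regression will tell you how diet affects oocyst establishment. To compare infectiousness at 30 °C, you also need salivary glands.

At moderate temperatures, practically every surviving mosquito with oocysts develops gland sporozoites. However, a laboratory pairing of your species is known to lose most of that conversion above 28 °C. With constant 30 °C from the meal onward, only about a seventh convert. This comes on top of heat lowering oocyst prevalence itself.

Don't just divide your results by seven. Your strains could differ, and if diet changes oocyst load or conversion, the two groups could need different corrections. Whether it does is something to measure.

1. Split each feed across both diets, and rear enough females to allow for deaths before the late dissections.
2. Count oocysts in a sample from each diet at the expected peak.
3. Dissect glands daily, beginning before you expect sporozoites. About 10–60 mosquitoes per group per day is workable, and at your temperature I would aim near 60.
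4. Continue until prevalence stops rising. A single date cannot distinguish slower development from fewer mosquitoes ever becoming positive.
5. Fit the two datasets jointly. Midgut positives are binomial with probability O, and gland positives on day t are binomial with probability O × C × F(t). C is conversion, and F(t) is the proportion of eventual converters already positive. Let all three vary with diet.
6. Record deaths, because the model takes infected and uninfected females to be equally likely to survive.

Base your diet comparison on O × C, the eventual infectious share among survivors, with its confidence interval. Present O and C alongside it to show the stage at which any difference arises.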